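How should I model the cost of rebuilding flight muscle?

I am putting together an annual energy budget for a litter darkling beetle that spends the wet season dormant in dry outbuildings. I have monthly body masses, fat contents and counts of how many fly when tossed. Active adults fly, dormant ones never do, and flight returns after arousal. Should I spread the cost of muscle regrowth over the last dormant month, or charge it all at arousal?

First find out whether there is any regrowth to pay for. Your only evidence for it is the toss counts, and dormant darklings can be entirely indifferent to tossing while still able to fly. A seasonal change in responsiveness would produce your pattern, and your budget would then contain an expense that never occurs.

Your beetles hide from rain, so give them wet footing that they must fly to escape. Don't count on lamps or bait, which dormant animals may also disregard.

1. Center an earthen tile in a plastic tray and fill until water comes halfway up it. The top should be wet, with open water between it and every wall.
2. Do a practice run with dormant beetles, tossing a separate batch for comparison. There is no standard waiting time, so pick one well beyond your slowest takeoff. Keep it, the depth and the hour the same thereafter.
3. Collect about 20 beetles at random, set them on the tile, and leave them alone. If your model needs independent observations, use one at a time.
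4. Log departures by air as "able to fly" and those remaining as "no flight". Give beetles that enter the water their own column.
5. Report fliers out of the total each month, continuing past arousal.

If they take off throughout dormancy, drop the assumption that the whole population loses flight and rebuilds it. Takeoff does not prove that muscle mass or stamina is unchanged, and some capable beetles may stay put.

If none leave, verify the arrangement with active adults and try a different prompt to escape. The technique is known only qualitatively, from one tropical species, and some diapausing beetles really do break down their flight muscles. Either way, include a regrowth term only when dissections show that muscle was lost.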